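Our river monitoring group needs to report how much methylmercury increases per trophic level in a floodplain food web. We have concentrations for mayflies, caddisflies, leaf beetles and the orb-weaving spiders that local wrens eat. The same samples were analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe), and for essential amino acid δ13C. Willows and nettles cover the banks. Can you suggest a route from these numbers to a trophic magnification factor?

Most people would run every sample through the standard trophic position (TP) equation and regress log concentration on the result. Here that can badly distort the slope. The equation expects each step to add about 7.6‰ to Glx−Phe, yet a spider's contribution seems to be nearer 1.9‰. Your spiders would slide about 0.75 levels down the axis while the insects stayed put. A mercury increase spanning one full level would be squeezed into a quarter of one, tending to exaggerate magnification.

1. Derive each sample's algal protein fraction, f, from its carbon isotopes. Litter counts as terrestrial even when a caddisfly eats it underwater. Then set β_mix = 3.4 × f − 8.4 × (1 − f).

2. Place the insects at TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64. Accept values above 2, which can reflect omnivory or microbial food.

3. Place the spiders at TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64. This is the step that protects your slope. Keep 7.64 as the divisor for the lower links.

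4. Check that spiders end up about a level above their prey, weighted by diet. Any feeding on other spiders will remain undercounted.

5. The 1.89‰ figure is provisional, especially for orb weavers. In each energy channel, see how far spider Glx−Phe exceeds that of the lowest prey. This is an imprecise upper limit on their enrichment, and a result far below 7.6‰ counts against the standard value.

6. Regress log10 concentration on TP. The magnification factor is 10 raised to the slope. Allow for aquatic and terrestrial foods starting with different mercury levels.

7. Repeat the fit over simulated errors in f, the measurements and the constants. The standard deviations are 1.39‰ and 0.6‰ for spider and ordinary enrichment, and 0.9‰ and 1.6‰ for algal and plant β. Draw each constant once per run, because its error is shared among samples.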